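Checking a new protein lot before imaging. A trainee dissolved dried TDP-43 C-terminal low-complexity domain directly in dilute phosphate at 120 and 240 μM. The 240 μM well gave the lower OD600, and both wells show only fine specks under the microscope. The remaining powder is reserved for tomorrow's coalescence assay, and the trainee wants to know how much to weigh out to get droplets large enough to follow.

Such readings can arise when excess protein stalls as tiny droplets that scatter weakly. Low turbidity therefore need not mean the sample is near saturation, and weighing out more may worsen it.

1. Dilute the stronger sample twofold with identical buffer. Growth and clouding within minutes point to overshooting.
2. Prepare 20, 40 and 80 μM, because fusion favors a narrow, modest range.
3. Equalize the final pH, since this behavior is thinly documented and acid from the powder could contribute.
4. Choose whichever merges best at the same age, because cloudiness does not predict fusion.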